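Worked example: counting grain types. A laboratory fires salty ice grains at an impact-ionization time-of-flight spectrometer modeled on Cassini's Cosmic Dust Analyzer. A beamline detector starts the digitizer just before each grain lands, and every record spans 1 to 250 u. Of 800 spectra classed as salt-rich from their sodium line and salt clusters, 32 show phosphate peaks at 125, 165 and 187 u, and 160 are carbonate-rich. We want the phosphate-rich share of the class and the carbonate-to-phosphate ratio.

The digitizer is already running when each grain lands, so every record covers Na⁺ at 23 u. That settles which spectra can be counted.

On the flight instrument, recording can also be started by an abundant ion reaching the multiplier. In salty grains that ion is usually Na⁺, which is then missing from the spectrum. Chloride- and carbonate-rich grains are still recognized by their clusters, but phosphate-rich grains can apparently drop out of the salt-rich class. With such data, subtypes should be compared only among impact-triggered spectra.

Here no record depends on an ion to start it, and all grains were classified with their early lines available. We therefore use all 800 spectra in the ordinary way.

The phosphate-rich share is p = 32/800 = 0.040. Its standard error is √[p(1−p)/N] = √(0.040 × 0.960/800) ≈ 0.007, so we report 4.0 ± 0.7% of salt-rich spectra. The carbonate-to-phosphate ratio is 160/32, or 5 to 1. Neither figure needs any adjustment for triggering.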